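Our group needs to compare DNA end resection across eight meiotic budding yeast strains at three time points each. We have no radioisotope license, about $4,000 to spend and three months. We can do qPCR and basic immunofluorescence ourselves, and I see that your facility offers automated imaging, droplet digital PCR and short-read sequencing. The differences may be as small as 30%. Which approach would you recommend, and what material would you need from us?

I'd use droplet digital PCR with restriction digestion at one strong hotspot, such as HIS4LEU2. Resected DNA is single-stranded and escapes cutting, so the surviving copies show how far resection has travelled. Rfa2 imaging is too indirect for a 30% difference, and nuclear totals can include RPA clumps that form without resection and vary between strains.

Choose sites about 0.2, 0.8, 1.5 and 3 kb from the break, and normalize to the nearest to allow for differing break numbers. Three independent cultures per strain give 72 samples, or 576 wells with mock digests. Assuming $5 per well, that is about $2,900 before probes and enzymes, so confirm pricing first.

We'd need about 2 µg of RNase-treated genomic DNA per sample, usually from 10 to 25 mL of synchronous culture, plus genotypes, hotspot sequence and meiotic progression counts. Extract gently, because boiling or alkali creates single-stranded DNA. Try 3, 4 and 5 h for SK1, with a few 0 h and sae2Δ samples for background.

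Spend the first three weeks piloting wild type against nuclease-dead exo1, which roughly halves resection. Only a few percent of copies will be protected, so check that the scatter allows you to resolve 30%. If it doesn't, or you need genome-wide tract lengths, use S1-seq at one time point in duplicate.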